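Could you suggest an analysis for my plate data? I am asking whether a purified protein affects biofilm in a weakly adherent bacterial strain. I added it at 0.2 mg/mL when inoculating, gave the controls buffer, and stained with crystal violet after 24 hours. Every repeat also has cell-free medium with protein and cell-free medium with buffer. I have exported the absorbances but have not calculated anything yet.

Your absorbances come from dye held by biofilm, by plastic and possibly by the added protein. The protein's share can shrink when bacteria are present, so deducting its cell-free reading can invent inhibition. Nobody knows how widespread this is, so first plot your four groups uncorrected. Cell-free protein wells clearly above treated cultures reveal the problem, though lower ones do not exclude it. Use cell-free buffer wells to blank both cultures, and test the difference across repeats. Present cell-free protein minus cell-free buffer alongside it as an interference control.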